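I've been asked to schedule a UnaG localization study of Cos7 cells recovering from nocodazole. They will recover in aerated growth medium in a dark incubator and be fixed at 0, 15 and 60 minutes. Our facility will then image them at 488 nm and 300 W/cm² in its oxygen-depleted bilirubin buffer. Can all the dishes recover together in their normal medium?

Living cells, air and a powerful laser all appear in this plan, which makes me pause. Together they promote oxidation that shortens flashes and probably injures cells. In a live UnaG movie I would expect dim molecules and arrested movement, and would add an oxygen scavenger with the bilirubin.

But that chemistry needs light, and there is none during recovery. By the time the laser comes on, the cells are fixed and the oxygen has been depleted. Nothing in the incubation calls for protection or staggering. I'll wash out all the dishes together, leave them in growth medium, fix at the three times and repeat on independent days.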